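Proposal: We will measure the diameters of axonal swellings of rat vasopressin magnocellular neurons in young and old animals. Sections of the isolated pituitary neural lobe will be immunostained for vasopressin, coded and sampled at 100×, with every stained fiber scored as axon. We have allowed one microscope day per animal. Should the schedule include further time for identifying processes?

Review: Giving every fiber one identity without following it made me pause, because a default label hides any other kind of structure that is present. Around the somata of these neurons, that matters. A cell can issue several axon-like processes, so finding one axon and calling the rest dendrites inflates the dendritic count and conceals projections. There, each process needs tracing over its whole course.

Such confusion requires axons and dendrites to be mixed in the sample. You are sectioning only the neural lobe, which receives these neurons' axons while their somata and dendrites remain in the hypothalamus. A stained fiber there is axonal, however many others its parent cell has.

No tracing time is needed. Score the fibers as axons, measure their swellings on the coded slides, and keep the proposed schedule.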